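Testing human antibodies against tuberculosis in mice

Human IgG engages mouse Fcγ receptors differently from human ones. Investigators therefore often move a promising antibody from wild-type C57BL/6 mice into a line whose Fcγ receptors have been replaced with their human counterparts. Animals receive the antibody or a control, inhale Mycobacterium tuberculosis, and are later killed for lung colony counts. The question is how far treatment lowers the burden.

A reduction can be measured only if the controls carry enough bacteria to reveal it. Two weeks is long enough in wild-type mice, and it seems reasonable that receptor replacement should be irrelevant before specific IgG develops. Nevertheless, untreated humanized mice can have lower lung burdens at that stage. The gap, whose cause is unknown, largely closes by four weeks.

With a single harvest, aim for three weeks. A starting regimen is 50 μg intraperitoneally one day before infection, repeated ten days after infection to sustain exposure. The animals' own response to human IgG usually emerges around the fourth or fifth week, which leaves time for this schedule. Use the lung as the primary outcome, since spleens may still yield no colonies.

Three weeks is a working default, drawn from one laboratory's experience with the Erdman strain. To verify it, infect untreated mice of both genotypes together and sample seven or eight of each at two, three and four weeks. Adopt the earliest time at which humanized counts approach wild-type counts and comfortably exceed the detection limit.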